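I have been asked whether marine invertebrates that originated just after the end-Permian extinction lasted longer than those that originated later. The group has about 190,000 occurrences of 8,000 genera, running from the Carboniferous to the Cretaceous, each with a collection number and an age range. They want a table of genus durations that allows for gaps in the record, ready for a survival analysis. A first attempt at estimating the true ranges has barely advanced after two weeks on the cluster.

I should use PyRate's Gibbs sampler and leave out -mG, the option for Gamma-distributed preservation differences among lineages. Default Metropolis-Hastings is too slow here. Adding -mG is tempting for such a mixed fauna, but with Gibbs it can produce steady traces at very different preservation rates in different replicates. Preservation governs how far each range extends beyond its fossils, so the error would enter my durations, and there is no established correction.

I'll make ten age-randomised replicates with one age per collection, choose the preservation model with -PPmodeltest, and set -pP 1.5 0. Each gets 10 million iterations with 10% burn-in, extended until every effective sample size exceeds 200.

Before exporting anything, I'll overlay their preservation rates bin by bin. Large gaps would call for independent chains on identical ages, to distinguish nonconvergence from dating effects. I'll also check on a subset that both samplers give nearly identical answers, as expected without -mG.

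Only then will I extract times with -ginput and subtract extinction age from origination age. The table must say that preservation differences among genera were ignored.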